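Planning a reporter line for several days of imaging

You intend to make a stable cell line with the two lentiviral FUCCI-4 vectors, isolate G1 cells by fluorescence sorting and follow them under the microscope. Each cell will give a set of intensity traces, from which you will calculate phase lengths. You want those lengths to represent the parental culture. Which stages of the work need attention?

**What can go wrong.** Two natural choices put the timing at risk. The first is keeping the vectors intact, because stable H1-Maroon1 may slow proliferation. This concern comes from transduced U2OS cells, where viral dose or selection could also be the cause. The second is sorting the cells brightest for both Cdt1 and SLBP as G1. In U2OS and MCF7 they show signs of quiescence or senescence, including low Ki67 and high p21. In U2OS they cycle markedly late, and some remain arrested for days.

**What to do.**

1. Remove H1-Maroon1 before making virus, as the default in any cell type. The edit is cheap, and Cdt1, SLBP and Geminin resolve G1, S, G2 and M without it in U2OS and MCF7. Cut the mTurquoise2-SLBP plasmid with EcoRI, recover the backbone from a gel, religate and confirm the junction by sequencing.

2. To allow drug selection, add an SV40-driven neomycin cassette at the MluI site of one vector and an SV40-driven hygromycin cassette at that of the other.

3. Package, transduce and apply 200 µg/mL G418 with 150 µg/mL hygromycin for four to seven days, modifying the doses according to kill curves.

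4. Compare cell counts with the parental line over three to four days. If growth lags, reconsider viral dose, selection and the remaining reporters before going on.

5. Sort no sooner than 48 hours after a split. Define G1 by low Geminin, low Cdt1 and moderate SLBP, and draw the gate to exclude the double-bright population in whichever line you use.

6. Image the three reporters and find nuclei on their merged signal. Nuclei will be missed during cytokinesis, so inspect every division and repair broken tracks before calculating phase lengths.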